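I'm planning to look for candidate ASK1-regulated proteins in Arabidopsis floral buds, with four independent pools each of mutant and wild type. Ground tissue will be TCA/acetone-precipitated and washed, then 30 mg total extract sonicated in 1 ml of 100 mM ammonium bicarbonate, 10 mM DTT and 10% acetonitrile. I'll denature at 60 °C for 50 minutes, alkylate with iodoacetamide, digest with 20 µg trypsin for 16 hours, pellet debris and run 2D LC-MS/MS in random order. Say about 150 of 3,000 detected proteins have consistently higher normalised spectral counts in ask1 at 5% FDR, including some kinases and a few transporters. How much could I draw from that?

My first thought is about what this buffer leaves behind. TCA/acetone removes pigments and lipids and stops proteases, but it also aggregates protein. Without detergent, and with only 10% acetonitrile, many membrane proteins will leave with the debris. However, trypsin works on the whole suspension before the spin and can release their exposed loops. Both genotypes suffer the same loss, so I expect thinner coverage, with little reason for false differences in the transporters detected.

Next I wonder whether digestion is adequate. Residual TCA could lower the pH, but washing and 100 mM bicarbonate should cover that. The acetonitrile is tolerated, and DTT simply needs excess iodoacetamide. The trypsin looks sparse at 1:1,500, although much of that powder is probably wall material, making the true ratio roughly one to a few hundred. Missed cleavages would have to differ by genotype to create hits, which seems unlikely and can be checked in the search results.

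The buds themselves matter more. Mutant ask1 flowers have altered organs and defective male meiosis, so some proteins will rise because the tissue mix changes, or because missing pollen proteins enlarge everything else's share of the counts. That could explain a fair portion of the list, but it is compatible with a search for candidates.

I would therefore report about 150 candidates whose relative abundance depends directly or indirectly on ASK1, with roughly seven or eight expected to be statistical false positives. I could not call them SCF substrates, or infer that transporters are rarely affected. I would prioritise those with unchanged transcripts in stage-matched buds, then test their turnover and ubiquitination.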